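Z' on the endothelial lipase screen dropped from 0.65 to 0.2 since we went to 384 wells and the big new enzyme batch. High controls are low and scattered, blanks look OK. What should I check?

I'd suspect the new enzyme batch first, since a large harvest spends longer warm and EL loses activity readily. Next come adsorption and poor dispensing or mixing in the smaller wells. Normal blanks make background noise an unlikely cause.

Run old and new enzyme in both plate formats, hand-pipetted at the same final concentrations, with 8 to 16 high controls and blanks each. Add a machine-dispensed set if you use a dispenser. If the old batch is gone, compare with your historical 96-well rates.

If the new batch is weak in both formats, titrate it and dose by activity. If that takes too much, remake it in smaller, promptly chilled harvests and freeze single-use aliquots. If you harvest with heparin, check whether carryover has risen and bring it back down if so, since around 1 U/ml can speed EL's decay at 37°C.

If both batches suffer only in 384 wells, try nonbinding black plates and 0.01 to 0.1% fatty acid-free BSA, then recheck a reference inhibitor. Keep additions at 5 µl or more, mix, spin out bubbles and reoptimize the read height.

Look at your existing controls by position, too. Stripes suggest dispenser faults, edge effects suggest evaporation or uneven temperature, and a decline in dispensing order suggests enzyme dying in the reservoir. Prime thoroughly, seal the plates and keep the enzyme cold until use. Resume screening once a full control plate gives a Z' above 0.5.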